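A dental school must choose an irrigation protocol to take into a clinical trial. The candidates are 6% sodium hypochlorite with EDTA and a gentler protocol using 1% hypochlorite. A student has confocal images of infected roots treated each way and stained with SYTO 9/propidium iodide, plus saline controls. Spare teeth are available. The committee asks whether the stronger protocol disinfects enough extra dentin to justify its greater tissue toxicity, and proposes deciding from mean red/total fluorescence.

Postpone the choice until both protocols have been applied to bacteria-free roots and their red signal measured.

**1. Why could the existing ratios favor the wrong protocol?**

Hypochlorite attacks collagen and EDTA deepens the erosion, leaving dentin that can stain red unaided. Staining spreads between tubules near the canal, then narrows to their walls and fades. The harsher protocol could thus win by damaging more dentin. Saline controls cannot reveal this, and thiosulfate cannot reverse it. The evidence comes from one group and supplies no correction factor, so the student must check locally.

**2. How should the student obtain trustworthy images?**

She should prepare roots without hypochlorite, replacing any that were cleaned or shaped with it. She should instrument with saline, sonically activate 17% EDTA for the minimum time that opens tubules in a pilot, and rinse with ultrapure water. Each complete protocol and an untreated group need both infected and uninfected roots, imaged at identical settings, depths and levels.

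At high magnification, only bacterial signal inside tubules counts. If her criteria cannot give almost zero killing in uninfected roots, she must report confounding and compare the protocols by culture.

**3. What should the committee receive?**

It needs extent and survivors together. On coronal, middle and apical sections, extent is the outlined dead-bacteria zone minus the lumen. Green signal in infected controls gives colonized area in the same way. Depth alone misleads because sclerosis restricts mesiodistal penetration.

For survivors, she divides each section into 16 equal sectors and calculates the fraction of evaluable sectors with green bacteria inside the zone reached. She models log areas and beta-binomial sector counts against treatment, level and sclerosis grade, with a random intercept for tooth. Comparisons stay within levels, since coronal areas can be roughly triple apical ones. Both measures are exploratory and may not extend to curved canals or mixed infections.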